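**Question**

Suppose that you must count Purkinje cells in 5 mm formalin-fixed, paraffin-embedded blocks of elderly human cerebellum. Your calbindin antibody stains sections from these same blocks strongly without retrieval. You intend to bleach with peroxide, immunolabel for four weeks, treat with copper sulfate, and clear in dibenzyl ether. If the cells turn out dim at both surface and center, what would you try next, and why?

**Model answer**

Most people would suspect that fixation has masked the antigen, but sections from these blocks stain well without retrieval.

The weak point is the sequence, in which an agent chosen to extinguish fluorescence follows the fluorescent label. Such an agent cannot be assumed to distinguish the experimenter's signal from the tissue's own, so successful staining may be undone before anyone sees it.

Here copper is aimed at lipofuscin but also meets the labeled Purkinje cells. Although thin sections usually tolerate this, thick solvent-cleared blocks can lose specific signal, probably through an action on bound fluorophores. Dim cells would be missed, and the low count mistaken for neuronal loss. The evidence is qualitative and reports from other laboratories are mixed, so this explanation needs testing.

I would start with fresh pieces, since washing may not restore the dim ones, and give copper before immunolabeling. After bleaching and PBS washes, I would use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness, then wash for an hour twice and once overnight. Suppression survives weeks of processing, so no second dose is needed.

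I would run matched pieces with late copper and with none, including no-primary controls, and compare background and background-subtracted signal at identical settings. If order is responsible, pretreated cells should match untreated ones in brightness, against dimmer pigment.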